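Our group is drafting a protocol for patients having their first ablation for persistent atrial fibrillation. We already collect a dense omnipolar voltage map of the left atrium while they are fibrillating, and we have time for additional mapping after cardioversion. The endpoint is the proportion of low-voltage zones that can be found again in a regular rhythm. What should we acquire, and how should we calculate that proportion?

The decision that matters most is to include a fast reference as well as a slow one. Some myocardium has normal voltage at resting rates and low voltage at rates approaching AF. Roughly nine in ten zones lost with slow pacing may return with fast pacing, so a slow map alone would understate your endpoint.

1. After cardioversion and before any lesions, acquire a complete bipolar map while pacing the proximal coronary sinus at 600 ms.
2. Repeat at 250 ms without changing site, catheter or settings. This comes second because it may reinduce AF.
3. Keep only beats with 1:1 atrial capture, and pause if blood pressure falls. If 250 ms cannot be sustained, record the fastest tolerated interval and analyse that patient separately.
4. Sample all three maps at similar density, and pair points within 3 mm along the surface.
5. Define low voltage as below 0.5 mV and very low voltage as below 0.2 mV on every map.
6. Label each AF zone fixed if low at 600 ms, functional if normal there but low at 250 ms, or unconfirmed if normal at both. A zone normal at 600 ms with no fast map is indeterminate.
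7. Report the classes separately. Your endpoint is (fixed + functional) / all AF zones assessed at both rates.
8. Test the result, since the evidence behind this approach is still thin. AF voltages should lie closer to the 250 ms values than to the 600 ms values. Vary the overlap required for a match, pace from a second site to assess direction dependence, and look for disproportionate conduction slowing at functional sites.

Do not assume the same behaviour in paroxysmal AF, previously ablated atria or bipolar AF maps. A reproduced zone is also not proof of fibrosis, and the benefit of ablating it is unestablished.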